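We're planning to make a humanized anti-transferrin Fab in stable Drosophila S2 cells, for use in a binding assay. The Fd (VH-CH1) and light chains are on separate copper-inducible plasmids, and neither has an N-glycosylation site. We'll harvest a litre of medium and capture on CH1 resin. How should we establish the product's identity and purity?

Most people would ask about insect N-glycans, but your chains have nowhere to carry them.

I would look at the two similarly sized subunits. Alternative combinations of such parts overlap in most separations, and we naturally give the whole signal the name we expected. In gene-edited malaria parasites, a band that is probably a fragment of the editing enzyme can share the target's tag and size, and so be mistaken for it.

For you, an Fd–Fd pair would share both Fab's resin-binding domain and its 50 kDa size, making the batch seem purer than it is. Some humanized heavy chains slip past the chaperone BiP in CHO cells and are secreted as just such dimers, even when light chain is made. CH1 capture, SEC-MALS, gel pattern and melting temperature don't distinguish them from Fab.

Stable Drosophila cells can make full-length heavy-chain dimers too, but whether your Fd pairs with itself is unknown, so test it. Run non-reduced intact LC-MS and look for Fd–light, Fd–Fd and light–light, allowing for modifications and subtracting 2 Da per disulfide. If Fd dimer is there, light-chain affinity capture should remove it, but confirm that by repeating the mass measurement and testing binding.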